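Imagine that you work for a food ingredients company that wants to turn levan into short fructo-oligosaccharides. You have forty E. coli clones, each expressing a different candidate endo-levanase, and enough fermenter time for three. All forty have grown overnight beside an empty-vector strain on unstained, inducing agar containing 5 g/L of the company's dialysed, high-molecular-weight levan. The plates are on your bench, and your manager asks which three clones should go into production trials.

Before you can choose three, you have to know which clones are active. Most of you would reach for the biggest clear halos, reasoning that smaller molecules scatter less light. But partly digested levan can make agar cloudier. A highly active clone may sit in a broad turbid halo, while concentrated purified enzyme can give a clear centre with a turbid edge. The agar probably turns cloudy first and clears as the longer fragments are cut. So if you insist on clearing, you may throw away a clone that is making exactly what you hope to sell.

Your first step matters most. Write down cloudy zones and clear zones separately, and keep every clone that has either.

Next, find out what is in the agar. Punch plugs from under the cells, from each zone, from its margin and from far away, and sample the empty-vector strain too. Melt them at 100°C. Spot 0.5 µL of each onto a silica thin-layer plate, with levan, fructose, sucrose, 1-kestose and nystose as markers. Working in a fume hood, develop it twice in chloroform, methanol and water, 90 to 65 to 15 by volume. Dip it in water-saturated butanol with 3% urea and 1 M phosphoric acid, and bake it for ten minutes at 120°C.

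What are you looking for? Whole levan does not move. A ladder of oligosaccharides, missing from the distant and control samples, points to cuts within the chain. Fructose alone suggests cutting from the ends, although lengthy endo-digestion also builds up fructose and disaccharide. Follow uncertain cases over time in liquid.

Only now do you pick your three, ranking the confirmed clones by initial reducing-sugar release. And remember that experience with these halos is slim. Your company's levan may behave differently, so run the chromatography on one plate before you settle how to score the rest.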